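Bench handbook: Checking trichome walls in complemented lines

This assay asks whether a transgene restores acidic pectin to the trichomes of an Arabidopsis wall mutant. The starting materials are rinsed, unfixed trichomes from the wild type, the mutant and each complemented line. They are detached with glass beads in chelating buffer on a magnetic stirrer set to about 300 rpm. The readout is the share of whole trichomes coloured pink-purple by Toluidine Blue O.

A hasty five-minute reading could make a rescued line, and even the wild type, appear pectin-deficient. Stirred trichomes colour much more slowly than vortexed ones, probably because fewer are injured.

1. Match stirring speed and duration across lines, because handling affects dye uptake.
2. Cap 20 µL of suspension with 20 µL of aqueous 0.02% (w/v) dye in a tube to prevent drying.
3. **Allow a full hour** in darkness at room temperature. This step matters most, since early paleness says little about pectin.
4. Before screening, check the wild type, mutant and one complemented line at 5, 30, 60 and 120 minutes. Use one time at which all have plateaued, as the hour is not an established minimum.
5. Stain vortexed trichomes alongside to verify the dye.
6. Tally pink-purple, blue-green, mixed and faint/unstained trichomes in aqueous mounts by brightfield. Divide by the full total, because omitting pale cells may favour damaged ones.
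7. Prolong staining of pale samples before declaring failed rescue or blaming the chelator, then cross-check with Ruthenium Red.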